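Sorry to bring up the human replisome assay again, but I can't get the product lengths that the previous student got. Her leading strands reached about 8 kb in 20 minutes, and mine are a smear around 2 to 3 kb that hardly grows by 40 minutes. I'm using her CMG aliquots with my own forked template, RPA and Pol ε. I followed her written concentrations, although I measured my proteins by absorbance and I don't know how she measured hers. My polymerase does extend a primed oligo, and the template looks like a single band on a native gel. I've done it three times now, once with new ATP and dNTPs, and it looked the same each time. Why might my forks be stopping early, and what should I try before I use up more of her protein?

My best bet is nicks in your template. A nick in the leading-strand template ends the run, which fits products that stop growing, and nicked DNA looks intact on a native gel. Run the template alone on an alkaline gel, beside hers if any remains. If it smears, remake it from fresh supercoiled plasmid, avoiding UV exposure and long digests.

Next I'd suspect the RPA concentration, since too little leaves unwound DNA uncoated as the reaction proceeds. Nucleic acid contamination inflates absorbance readings, so check that A260/A280 is near 0.6, and compare your stock with BSA standards and any of hers on a Coomassie gel.

Third, your Pol ε could be only partly active or short of subunits, as extending an oligo doesn't show that it can work with CMG. Check its subunits on that gel. Also incubate each of your proteins with supercoiled plasmid in reaction buffer for 40 minutes. Nicking means that prep needs another purification step.

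None of this uses CMG. If everything passes, run one small experiment with your current conditions, half and double the RPA, and threefold more Pol ε, swapping in any surviving reagents of hers individually. Should that fail, ask her how she measured concentrations and ordered the additions, and whether her notes omit any accessory factors, particularly PCNA, its loaders or Claspin.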